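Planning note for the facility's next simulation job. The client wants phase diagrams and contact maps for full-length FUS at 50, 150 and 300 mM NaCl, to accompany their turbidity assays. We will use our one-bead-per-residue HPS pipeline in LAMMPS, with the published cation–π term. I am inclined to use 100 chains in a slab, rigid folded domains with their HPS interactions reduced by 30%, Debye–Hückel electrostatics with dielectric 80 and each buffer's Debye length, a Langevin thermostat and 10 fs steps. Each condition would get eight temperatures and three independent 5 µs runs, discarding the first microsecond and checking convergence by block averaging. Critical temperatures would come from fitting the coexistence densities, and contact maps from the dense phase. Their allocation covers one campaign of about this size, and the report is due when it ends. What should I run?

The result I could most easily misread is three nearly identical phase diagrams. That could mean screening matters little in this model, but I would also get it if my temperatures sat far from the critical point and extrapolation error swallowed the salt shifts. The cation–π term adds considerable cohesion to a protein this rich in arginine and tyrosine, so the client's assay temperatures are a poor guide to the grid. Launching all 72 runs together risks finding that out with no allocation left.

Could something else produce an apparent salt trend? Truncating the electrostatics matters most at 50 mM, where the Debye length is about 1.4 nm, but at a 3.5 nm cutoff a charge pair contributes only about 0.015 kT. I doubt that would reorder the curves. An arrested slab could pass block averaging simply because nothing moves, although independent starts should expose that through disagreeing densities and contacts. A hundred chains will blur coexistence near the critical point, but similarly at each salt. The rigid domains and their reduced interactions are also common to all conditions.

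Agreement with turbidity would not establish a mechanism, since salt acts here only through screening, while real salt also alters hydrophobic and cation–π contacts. If screening is my only handle on salt, would removing the charges altogether change anything? If it would not, no temperature grid is likely to separate these buffers. The equations alone cannot tell me the answer. Simulation experiments with this model have found that short-range attractions can swamp electrostatics in FUS, and that roughly fourfold stronger Coulomb interactions may be needed to move the critical temperature by a few percent.

I will therefore spend the first third of the allocation at 50 mM, locating the critical region and comparing Coulomb weights of 0, 1, 2 and 4, aiming for about 1% precision. Fourfold means dielectric 20, with Debye lengths still calculated for real water. I will fix the smallest weight that gives a resolved shift in the direction the turbidity implies, then scan the three salts at fewer temperatures, keeping a small unscaled control. The support for that weighting is thin, so the report will describe the trend as calibrated and qualitative.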